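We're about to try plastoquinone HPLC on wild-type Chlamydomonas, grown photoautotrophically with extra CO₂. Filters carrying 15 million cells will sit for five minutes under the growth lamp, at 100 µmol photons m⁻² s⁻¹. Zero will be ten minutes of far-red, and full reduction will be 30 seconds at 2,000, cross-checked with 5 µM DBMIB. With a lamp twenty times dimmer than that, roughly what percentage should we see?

Your lamp is twenty times dimmer, but it also stays on ten times longer, and strength cannot always substitute for time. A short burst converts whatever is immediately at hand. A sustained input may also work through a stock that becomes available only gradually.

The material at hand here is photoactive plastoquinone, and the stock is probably stored plastoquinone exchanging with it, although that is inferred and hasn't been seen directly. If you expect a value partway up the scale, you may mistake a real, much higher one for a faulty extraction.

The size can't be worked out from lamp intensities, but for Chlamydomonas grown this way, be prepared for something like 160%, depending on strain. Far-red leaves just under a fifth of total plastoquinone reduced, the saturating exposure about half, and five minutes of growth light can give about two-thirds. Your "full reduction" can thus be exceeded even when DBMIB reproduces it perfectly.

Make those fractions your headline results. To get each one, F, divide the extract's plastoquinol signal by that of an aliquot treated with 5 mM NaBH₄. Afterwards calculate 100 × (F − F_ox)/(F_red − F_ox), propagate the uncertainty in both references, and report it uncapped, explaining that it is an index and not a literal thylakoid percentage.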